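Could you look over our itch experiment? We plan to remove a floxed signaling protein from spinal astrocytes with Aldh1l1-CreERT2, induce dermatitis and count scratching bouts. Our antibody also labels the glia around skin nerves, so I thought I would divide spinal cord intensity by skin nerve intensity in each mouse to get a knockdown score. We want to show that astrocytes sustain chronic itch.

Your denominator comes from nerve glia, which this driver may reach. It lowers Cav2 in nerves of mouse tongue tumors, probably by recombining in Schwann cells, so skin needs checking. Stain healthy skin from Cre-positive and Cre-negative floxed littermates, all given tamoxifen, for your protein plus Schwann cell and axonal markers. Loss only in Schwann cells means treating them as targeted. Otherwise, confirm brain induction and run deleted-allele PCR on nerve. Score spinal knockdown against those littermates, and attribute altered scratching to Aldh1l1-expressing cells as a whole.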